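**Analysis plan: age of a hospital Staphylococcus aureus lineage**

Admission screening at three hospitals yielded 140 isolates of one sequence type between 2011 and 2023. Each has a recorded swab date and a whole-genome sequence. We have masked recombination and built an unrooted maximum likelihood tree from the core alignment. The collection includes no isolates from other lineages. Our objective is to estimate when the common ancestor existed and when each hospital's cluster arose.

**Primary analysis.** The root will be estimated within the dating fit. We will multiply per-site branch lengths by the number of sites analysed and run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` in BactDating.

**Justification.** Root-to-tip rooting, used by TreeTime and by rtt ahead of node.dating, treats related isolates as independent. It can select the wrong root, forcing branch durations that contradict their substitution counts. Diagnostic failure can then be expected in a fifth to two-fifths of datasets despite a correct clock model, whereas joint estimation keeps this to about one in twenty or less. These expectations come from idealised conditions and do not quantify dating error. Regression will serve only to explore temporal signal, whatever its R².

**Model assessment.** We will use DiagnoDating for a posterior predictive check with false discovery rate correction, and for a residual test on posterior trees.

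**Contingencies.** If either gives p < 0.05, we will compare the root with that from treedater, inspect extreme branches, and consider rate variation, remaining recombination, population structure and weak temporal signal. A pass will not be reported as proof of the dates.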